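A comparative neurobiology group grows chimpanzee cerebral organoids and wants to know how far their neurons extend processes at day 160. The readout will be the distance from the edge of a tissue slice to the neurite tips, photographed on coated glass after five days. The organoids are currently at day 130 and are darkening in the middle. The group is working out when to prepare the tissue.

Ordinarily one would slice now to protect the interior, but slices stored floating, even for days, can lose their ability to attach.

Consider how each distance arises. A neurite crosses the glass only from living tissue anchored there. Core necrosis still permits this, because the centre generally falls out and the surviving ring settles and sprouts. Failed attachment removes the measurement altogether. It follows that the group should tolerate necrosis, section on day 160, allow 1–3 hours of recovery, and plate immediately. Support is only qualitative, so try spare chimpanzee organoids first.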